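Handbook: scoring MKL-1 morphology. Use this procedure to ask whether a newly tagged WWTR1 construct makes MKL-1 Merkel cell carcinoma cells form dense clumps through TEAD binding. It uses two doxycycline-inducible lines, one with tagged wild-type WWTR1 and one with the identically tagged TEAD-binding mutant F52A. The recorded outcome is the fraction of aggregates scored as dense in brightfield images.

F52A makes a misleading baseline when the outcome is T antigen, because it raises T antigen expression in MKL-1 and so inflates the apparent repression by wild type. This assay scores dense clumping, which F52A does not cause. The usual comparison with the mutant is sound.

1. Seed both lines at equal density in biological replicates, because crowding affects how suspension cells aggregate.
2. Induce them together with the same doxycycline dose, so that exposure cannot explain a difference.
3. Confirm that both proteins are expressed. A mutant that is absent tells you nothing about TEAD binding.
4. Handle all wells alike and avoid pipetting just before imaging, since shear breaks up aggregates.
5. Score coded images against a definition of a dense clump fixed in advance. MKL-1 normally grows in loose clusters, and these should not count.
6. Compare wild type directly with F52A, treating each culture as one replicate because fields from one well are not independent. If dense clumps form with wild type and not with F52A, conclude that the clumping requires TEAD binding.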